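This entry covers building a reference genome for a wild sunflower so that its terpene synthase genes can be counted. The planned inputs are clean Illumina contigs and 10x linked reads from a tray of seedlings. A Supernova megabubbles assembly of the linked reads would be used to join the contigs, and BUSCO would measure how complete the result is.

Use one checked pseudo-haplotype from one plant as the reference itself. In a weevil, SSPACE-LongRead with a pooled megabubbles guide turns clean contigs into scaffolds with most BUSCO genes falsely duplicated. The size of the effect may differ in sunflower, but any false copies would enter your gene count.

1. Assemble one plant's reads, export in pseudohap2 style, and take one of the two files. Megabubbles writes alternative haplotypes into a single file, which creates duplicates.
2. Look for duplicated BUSCOs, regions at half depth, and length above that plant's k-mer genome size estimate, because a pseudo-haplotype can still hold extra allelic copies.
3. If these signs indicate such copies, run Purge Haplotigs and measure again to confirm their removal.
4. Map reads to an assembly holding each suspect synthase once, because real duplicates must be kept. About twice the depth of single-copy genes supports two copies, while equal depth indicates a false duplicate.
5. After any scaffolding, compare inputs and output, omitting scaffolds under 250 bp, since clean inputs are no guarantee. Annotate when duplication stays low and length fits the estimate.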